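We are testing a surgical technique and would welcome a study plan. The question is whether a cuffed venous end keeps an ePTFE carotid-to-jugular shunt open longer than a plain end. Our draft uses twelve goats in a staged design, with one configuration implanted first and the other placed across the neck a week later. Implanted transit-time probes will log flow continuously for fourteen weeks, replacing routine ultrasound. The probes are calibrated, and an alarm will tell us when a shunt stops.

Staging the operations still leaves each goat with both jugulars grafted. Stenosis can develop near each venous anastomosis in around four weeks, and collateral veins may not drain the head adequately. Brain edema could force euthanasia before your alarm ever sounds. The first step below matters most.

1. Place only one shunt in each goat. Preserve the other jugular, with a sham operation if you need a surgical control. This keeps drainage in reserve, although it will not protect the grafted vein.
2. Randomize configuration and side, giving six goats per configuration, split equally between left and right. That can establish feasibility, but ranking patency will probably take larger groups.
3. If two shunts are unavoidable, settle neurological humane endpoints beforehand and watch a small initial group for longer than four weeks. Enroll n/(1 − p) to finish with n goats. Taking one third as a placeholder for the loss fraction p, twelve completers require eighteen animals.
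4. Keep weekly ultrasound of the grafts and both outflow veins alongside the probes. Two narrowed veins call for prompt veterinary assessment and extra checks, whatever the flow trace shows. Respond immediately to head swelling, dullness, head pressing, incoordination, blindness or seizures.
5. At necropsy, section the venous junction and the vein beyond it before blaming a clot, since neointimal growth alone can close a shunt. Examine the brain whenever an animal dies early.
6. Recalculate patency with every implanted shunt included. Goats removed because of stenosis are not random dropouts, so counting only survivors flatters the result.

These are reasoned precautions that have not been proven as remedies. Findings vary among laboratories, and the true frequency is unknown. Compare your early vein images with clinical signs and pathology to see whether the hazard holds for your animals, and update p accordingly.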